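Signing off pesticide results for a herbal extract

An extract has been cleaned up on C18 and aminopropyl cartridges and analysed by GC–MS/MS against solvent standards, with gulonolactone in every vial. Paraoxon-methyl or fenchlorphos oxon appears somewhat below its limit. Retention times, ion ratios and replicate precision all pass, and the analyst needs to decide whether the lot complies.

Hold the lot if either reading exceeds roughly half the limit. Although oxons are expected to read high, these two can read about half their true level. Gulonolactone combined with matrix may cause this while helping other analytes. Evidence is limited to one matrix, so check yours.

Run solvent standards, post-cleanup spikes and pre-extraction spikes in triplicate, with and without protectant, subtracting unspiked responses. Low post-cleanup responses indicate suppression. Requantify using protectant-free injection, matrix-matched calibration or standard addition, and verify with an independent spike at the limit, requiring 70–120% recovery and RSD ≤20%.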